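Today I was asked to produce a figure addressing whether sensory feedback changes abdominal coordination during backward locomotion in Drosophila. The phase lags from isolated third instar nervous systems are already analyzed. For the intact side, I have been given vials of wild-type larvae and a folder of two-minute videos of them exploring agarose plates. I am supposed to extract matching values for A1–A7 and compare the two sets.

These videos capture whatever the larvae choose to do, and under 1% of that will be backward crawling, generally a wave or two at a time. Phase is a fraction of a repeating cycle, so such scraps would give me unreliable values that I might misread as an effect of feedback.

I need sustained reversal first. Poking is too fleeting, and adhesive may fail on wet cuticle. A filament of dental floss tied around the thorax and left there should give me 3–10 waves per bout.

I'll pull out one filament and prepare an overhand loop. After rinsing and blotting a third instar, I'll work the loop over its head under the microscope, stopping ahead of the first abdominal denticle band. I'll close it until it indents without cutting, then trim the ends. These handling details need piloting. Slipping or a lack of reversals means I tighten slightly, while arrested peristalsis means a new larva and a gentler tie.

Next I'll set the animal on a thin coat of 0.8% agarose, turn the dish over, give it 30 seconds, and take 1–2 minutes at 30 frames per second. Backward waves are often lopsided, so I'll accept only straight bouts of three or more.

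Denticle band spacing gives me A1–A7 lengths. I'll find A7's dominant frequency f, take 1/f as the period, and compute each segment's multitaper coherence with A7 there, checking significance. Unwrapped phase in degrees divided by 360f gives delay. Regressing that on segment number gives the intersegmental delay as the slope's magnitude, which I'll multiply by f to compare preparations in cycles.

I anticipate about a tenth of a cycle per segment, with no detectable difference between preparations. That expectation rests on little evidence, so I'll plot the difference with a confidence interval across animals. My legend will say constriction-induced backward crawling, and I'll claim nothing about thoracic motion, spontaneous speed or how often larvae naturally reverse.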